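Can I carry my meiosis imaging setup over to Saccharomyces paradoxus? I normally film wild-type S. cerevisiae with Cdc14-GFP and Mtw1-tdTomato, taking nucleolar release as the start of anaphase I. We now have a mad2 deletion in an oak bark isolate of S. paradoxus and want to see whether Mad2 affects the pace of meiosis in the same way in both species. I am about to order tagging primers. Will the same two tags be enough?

Order primers for Rec8-GFP too, and put it in a separate strain with Mtw1-tdTomato. In S. cerevisiae meiosis, mad2Δ and mad1Δ cells often let Cdc14 out before the kinetochores split at metaphase I, so release can call anaphase too soon and inflate the apparent acceleration. Wild type and mad3Δ keep the expected order. The problem is not established in S. paradoxus, but your S. cerevisiae mutant will need Rec8 anyway, and both species should be scored alike.

Mark three frames per cell: kinetochore reclustering at prophase exit, splitting into two clusters, and the sudden, sustained drop in bulk Rec8. Do not wait for the pericentromeric signal to go. Confirm in each strain that the drop accompanies poleward movement before adopting it as anaphase I.

Report the two gaps separately as well as summed. In S. cerevisiae, losing Mad2 stretches the first and compresses the second.

To test your isolate, subtract splitting time from release time in each Cdc14-tagged cell. Negative values show reversed order, so keep those cells.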